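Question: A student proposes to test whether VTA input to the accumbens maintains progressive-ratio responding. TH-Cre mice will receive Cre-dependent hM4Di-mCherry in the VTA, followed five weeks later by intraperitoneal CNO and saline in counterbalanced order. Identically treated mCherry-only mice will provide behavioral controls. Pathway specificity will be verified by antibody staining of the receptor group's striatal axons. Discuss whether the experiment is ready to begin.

Model answer: Practice effects are an obvious concern in repeated testing, but counterbalancing deals with them.

The difficulty is that the verification equates a tagged component with the entire structure that contains it. Where a component is unevenly distributed, its outline is smaller than the structure's, so the check can pass even when specificity is lacking.

In this case, receptor-poor axons would be overlooked while CNO inhibited their parent cell bodies. The student could assign reduced effort to the accumbens pathway when dorsal output had also fallen.

Compared with unfused mCherry, hM4Di-mCherry can give a restricted, mainly ventral pattern despite antibody staining and similar midbrain expression, probably owing to different trafficking. Sparse dorsal receptor is insufficient even for saying that the inhibited neurons project "predominantly" to the accumbens.

The design needs revising first. The student should inject a retrograde Cre-dependent Flp vector into the accumbens and a Flp-dependent receptor vector into the VTA, with matched Flp-dependent mCherry in controls. Collaterals remain exposed, so they should be mapped with the unfused reporter, after confirming similar cell-body labeling. Any claim that the dorsal striatum is spared requires measuring dopamine release there with and without CNO.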